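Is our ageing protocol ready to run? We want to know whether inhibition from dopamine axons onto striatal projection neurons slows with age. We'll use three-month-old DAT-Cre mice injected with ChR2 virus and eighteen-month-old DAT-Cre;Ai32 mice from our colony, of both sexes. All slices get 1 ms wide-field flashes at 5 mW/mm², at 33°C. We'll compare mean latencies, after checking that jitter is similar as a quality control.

Best answer: You are using agreement in scatter to certify that two averages are comparable. Scatter is blind to any offset that repeats on every trial, so a systematic difference between preparations can pass that check untouched.

Your offset is the expression route, which changes along with age. Ai32 axons probably hold less ChR2 and reach threshold later. The old mice would therefore tend to look slow even if ageing did nothing, and their good jitter would make the finding seem sound.

Change the design before starting. Under strong, brief light, reporter expression can lengthen latency at this connection while leaving jitter as low as with a virus. Add three-month-old Ai32 mice, and make the age comparison within that line, using the same flashes. Measure onsets on single sweeps, then compare per-cell means and standard deviations separately. If you keep the injected mice, report their latencies as a separate group, and don't pool them with the young Ai32 mice, however well their jitter matches.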